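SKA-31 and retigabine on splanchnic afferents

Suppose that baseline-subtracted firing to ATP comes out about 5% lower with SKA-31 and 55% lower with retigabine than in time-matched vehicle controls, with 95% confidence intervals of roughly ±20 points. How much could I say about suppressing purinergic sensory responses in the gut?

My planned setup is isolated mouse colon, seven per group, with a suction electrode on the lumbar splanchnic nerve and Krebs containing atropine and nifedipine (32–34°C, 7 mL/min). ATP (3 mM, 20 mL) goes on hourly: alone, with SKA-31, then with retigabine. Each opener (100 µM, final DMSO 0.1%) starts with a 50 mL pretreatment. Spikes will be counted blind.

The obvious reading is that retigabine, a Kv7 opener, roughly halves the afferent response to ATP, while the SK/IK opener SKA-31 has little effect. Your intervals put retigabine's reduction at about 35–75%, and SKA-31's effect between a 15% increase and a 25% reduction.

That reading could fail if DMSO were depressing firing and imitating retigabine, or increasing it and concealing an effect of SKA-31. But 0.1% is a low concentration that usually does little to nerve firing, and your percentages are calculated against time-matched vehicle controls. Any solvent effect is therefore present on both sides of the comparison, as is any rundown from repeated ATP applications. Both drugs also come in the same amount of DMSO, so it cannot plausibly explain a 50-point gap between them.

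The obvious reading holds. You could say that 100 µM retigabine reduces ATP-evoked lumbar splanchnic afferent firing in isolated mouse colon by about 55%, consistent with Kv7 opening dampening the excitability of these sensory fibres. Under the same conditions, 100 µM SKA-31 produces no detectable suppression: a modest effect remains possible, but a reduction much greater than a quarter is unlikely.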